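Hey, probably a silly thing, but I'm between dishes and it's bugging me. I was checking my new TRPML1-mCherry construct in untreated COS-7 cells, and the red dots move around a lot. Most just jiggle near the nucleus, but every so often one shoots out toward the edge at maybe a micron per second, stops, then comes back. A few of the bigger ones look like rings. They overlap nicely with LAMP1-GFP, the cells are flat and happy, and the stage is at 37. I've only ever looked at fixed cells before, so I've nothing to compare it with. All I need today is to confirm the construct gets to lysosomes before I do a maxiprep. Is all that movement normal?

Yes, that's exactly how healthy lysosomes behave. Most sit jiggling near the nucleus, while a few make runs along microtubules, outward on kinesins and back on dynein, with pauses in between. A micron per second is a typical speed at 37 degrees.

The rings are expected too. TRPML1 is a membrane protein, so on larger vesicles you can resolve the rim around the lumen, and overexpression can enlarge them a little.

Good overlap with LAMP1-GFP in flat, happy cells is the confirmation you needed, so go ahead with the maxiprep. Save a short two-color movie from a modestly expressing cell before you toss the dish, since red and green moving together is a handy record of correct targeting. If a fast dot looks slightly offset between channels, it has just moved between exposures.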